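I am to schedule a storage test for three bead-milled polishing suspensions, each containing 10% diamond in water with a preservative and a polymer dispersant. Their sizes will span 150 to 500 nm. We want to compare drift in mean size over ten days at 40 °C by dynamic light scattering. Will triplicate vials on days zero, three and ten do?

Microbial growth is the usual worry in warm water, but the preservative covers that. I pause longer over using an average, since it can stay flat while a minority transforms. Concentrated drug nanosuspensions can grow sparse needles behind steady readings, probably because the finest particles dissolve and feed crystals that escape sampling.

That route requires a solid that can dissolve and recrystallise in its vehicle. Mine is diamond, which does neither in water at 40 °C, however finely milled. There is no dissolved supply from which needles could grow.

I'll keep the ordinary schedule, then. I will redisperse three vials per grade on each date, dilute them identically, and compare changes in Z-average and polydispersity against the scatter between vials.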